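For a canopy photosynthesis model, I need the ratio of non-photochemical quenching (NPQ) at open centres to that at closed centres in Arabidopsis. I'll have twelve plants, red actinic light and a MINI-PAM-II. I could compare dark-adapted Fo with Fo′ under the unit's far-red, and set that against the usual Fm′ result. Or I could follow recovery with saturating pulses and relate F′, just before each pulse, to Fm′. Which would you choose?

Ask how each route would cope with a slight change in the instrument's response. A method that extracts a tiny difference, with an accessory powered for only one side of the comparison, magnifies anything that accessory does to the measurement.

Your first route is of that kind. The built-in far-red can increase the measuring light, pushing Fo′ up towards Fo with no change in the leaf. If Fo′ appears 5% below Fo, a hypothetical 2% inflation costs you nearly a third of the open-centre NPQ. Your model would then dissipate too little energy wherever centres are mostly open, as in leaves that have just become shaded.

I'd take the parameter from the second route, which uses a trend across many readings. Measure dark-adapted Fo and Fm, induce quenching, turn off the actinic light, and pulse twice a minute for five minutes. Keep only points where centres have reopened almost fully and equally. After subtracting photosystem I fluorescence, regress Fm/F′ − 1 on Fm/Fm′ − 1 separately for each leaf. The slope estimates your ratio, and the intercept should approach Fm/Fo − 1. Each pair is taken within a second, open state first, so relaxation cannot explain a lower open value.

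Collect the direct estimate too, but first measure an inert fluorescent standard with far-red on and off at the same settings. Divide every far-red reading, in either route, by that on/off ratio, and check that the two estimates agree before putting a number into the model.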